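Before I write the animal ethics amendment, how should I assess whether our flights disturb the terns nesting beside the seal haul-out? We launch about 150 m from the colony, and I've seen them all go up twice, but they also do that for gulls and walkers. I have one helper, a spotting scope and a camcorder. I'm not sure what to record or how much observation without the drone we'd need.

Compare upflight rates during flights with matched drone-free periods. As a pilot, I'd watch 30 minutes before, during and after about ten approved flights, plus 10 to 15 hours across drone-free days at similar tides and times. That should reveal large effects only.

- Fix the camcorder on the whole colony, synchronised to the flight log.
- Record each upflight's time, proportion of birds, resettling time and likely trigger, alongside drone height and distance.
- Have your helper scope the same 20 nests every two minutes, scoring birds as settled, alert or absent.
- Include a few mock launches to separate your presence from the drone's.

In the amendment, report both upflights and commit to retreating and landing if the colony flushes, then launching farther away if it recurs.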